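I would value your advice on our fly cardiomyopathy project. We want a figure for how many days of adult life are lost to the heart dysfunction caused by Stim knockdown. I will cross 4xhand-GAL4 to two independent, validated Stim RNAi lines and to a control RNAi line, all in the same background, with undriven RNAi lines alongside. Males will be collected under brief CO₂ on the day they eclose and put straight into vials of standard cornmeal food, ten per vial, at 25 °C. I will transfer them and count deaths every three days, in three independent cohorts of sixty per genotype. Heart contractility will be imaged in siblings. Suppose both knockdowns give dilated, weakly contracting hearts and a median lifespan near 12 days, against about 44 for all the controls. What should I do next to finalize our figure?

A gap of 32 days is far too large to be blurred by counting every three days, and three cohorts guard against a bad batch of food. Two independent RNAi lines make an off-target effect unlikely, while the shared background and undriven lines deal with insertion effects and leaky expression. Every genotype gets the same brief CO₂. I would believe that driving Stim knockdown with 4xhand-GAL4 shortens life and damages the heart.

Your figure, though, says that the heart damage causes the deaths, and that depends on where the driver acts. Hand regulatory sequences are also active outside cardiomyocytes, notably in pericardial nephrocytes and the wing hearts, and Stim supports calcium entry in many cell types. Both RNAi lines would hit the same extra tissues, so their agreement cannot help here. Nor can imaging siblings, which shows that the hearts are weak without showing why the flies die. Flies tolerate considerable cardiac impairment because their tracheae deliver oxygen directly.

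The wing hearts offer a concrete alternative. They clear cells and fluid from the newly expanded wing, and their failure can leave wings blistered or poorly bonded. Males with such wings, placed straight onto moist food, could become stuck and die, and at a three-day check they would be counted like any other death. Your controls would escape that hazard. Whether through trapping or nephrocyte failure, much of the 32 days could be lost for reasons unrelated to contractility. I cannot tell how much, and the heart may yet account for most of it.

I would hold the figure and repeat the survival experiment with a cardiomyocyte driver such as tinCΔ4-GAL4, confirming by imaging that the heart defect is comparably severe. In that run, include the original crosses and inspect daily for abnormal wings and trapped flies. If equally weak hearts come with much longer lives, the original gap overstated the cardiac cost. Until then, report 32 days only as the difference in median lifespan under 4xhand-driven knockdown.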